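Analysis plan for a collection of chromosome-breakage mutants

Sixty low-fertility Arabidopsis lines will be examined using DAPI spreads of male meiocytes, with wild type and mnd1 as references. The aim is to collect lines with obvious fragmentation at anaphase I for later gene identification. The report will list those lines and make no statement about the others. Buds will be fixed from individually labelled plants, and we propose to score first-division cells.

First-division scoring suits this aim. It becomes misleading when an intact appearance is taken as evidence of repair. In male meiosis of Arabidopsis mnd1 dmc1, for example, a large minority of cells show apparently whole univalents in meiosis I, although almost all have fragments after sisters separate. A claim of rescue therefore needs anaphase II spreads. This screen draws conclusions only from fragments that are visible, and visible fragments establish damage at whichever stage they appear.

The work will proceed as follows.

1. Fix and spread buds from each line together with the two references. Wild type will show how undamaged chromosomes look in our preparations, and mnd1 will provide an example of true fragmentation.

2. Locate anaphase I cells in which the chromosomes are spread well enough to be told apart. Record the line and plant for each image.

3. Score each cell for the presence of fragments. Note any links between the separating chromosomes in a separate column.

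4. Distinguish fragments from whole chromosomes that are unevenly distributed. Univalents segregate randomly, so a six-to-four split of intact chromosomes does not qualify as breakage.

5. For each line, report the number of anaphase I cells with fragments over the number examined. Label this value as first-division fragmentation and keep representative images with it.

6. Select lines whose fragmentation is obvious beside the wild-type preparations. Low seed set alone will not qualify a line, because random segregation can reduce fertility without breakage.

7. Mark all remaining lines simply as "not selected", which says nothing about their ability to repair breaks.

Second-division spreads could not overturn the damage seen in any selected line, so they are not needed for this collection. We will score anaphase I as proposed and send the fragmenting lines forward for gene identification.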